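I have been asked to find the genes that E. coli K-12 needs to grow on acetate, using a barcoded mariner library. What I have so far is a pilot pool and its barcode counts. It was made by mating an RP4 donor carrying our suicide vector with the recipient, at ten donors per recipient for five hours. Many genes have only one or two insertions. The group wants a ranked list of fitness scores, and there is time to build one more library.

Reliable scores need more independent insertions, but adding donors could cost me mutants. Our vector lacks entry exclusion, so donors can mate repeatedly with a recipient until it dies. I will put the RP4 exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site active in K-12, so that recipients become protected after transfer. Before rebuilding, I will compare both vectors at 1:1 and 10:1, counting survivors against a donor-free control and edited cells per mating. Since trbK persists, I must also check that it leaves acetate growth unchanged.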